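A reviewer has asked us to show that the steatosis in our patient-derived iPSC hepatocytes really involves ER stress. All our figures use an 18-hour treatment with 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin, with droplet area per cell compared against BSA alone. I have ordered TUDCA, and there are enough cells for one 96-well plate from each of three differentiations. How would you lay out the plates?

Much of the lipid at 200 µM palmitate forms without thapsigargin, and TUDCA can show no effect there despite working at lighter loads. Keep your oleate and cross four palmitate levels (0, 50, 100 and 200 µM) with thapsigargin or vehicle, and with 500 µM TUDCA pretreatment or vehicle. Adding BSA and both single-drug controls makes 57 wells in triplicate. At each level, measure how far thapsigargin raises lipid above fatty acids alone, and how much of that rise TUDCA removes. Make 0 and 50 µM your primary comparisons, provided your first plate shows a clear rise there.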